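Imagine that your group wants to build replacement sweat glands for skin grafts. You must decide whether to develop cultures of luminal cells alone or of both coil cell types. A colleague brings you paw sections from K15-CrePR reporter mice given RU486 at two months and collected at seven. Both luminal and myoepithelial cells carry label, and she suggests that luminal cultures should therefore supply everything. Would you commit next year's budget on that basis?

That decision depends on which cells were marked at the start. K15 appears to become less selective as glands mature, so adult induction labels myoepithelial cells directly, even with a two-day pulse. Those cells last for months. You could get her picture without a single luminal cell changing fate.

So choose the induction age for specificity, and get your old animals by waiting. Give a piloted pup dose of RU486 daily on postnatal days 5 through 9. At day 22, stain for K8 and p63, take confocal stacks, and divide each mouse's labeled myoepithelial cells by all its labeled coil cells. You need nearly zero, with luminal labeling well above vehicle controls. Failing that, lower the early dose or validate another driver.

Then age littermates to seven months without more drug, alongside separately housed vehicle litters. Score coil, duct and epidermis separately. Only myoepithelial labeling beyond baseline contamination and leak would support her argument.

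Labs have had mixed results with this window, so check it against adults induced with the same reporter. Until then, keep both cell types in the budget.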